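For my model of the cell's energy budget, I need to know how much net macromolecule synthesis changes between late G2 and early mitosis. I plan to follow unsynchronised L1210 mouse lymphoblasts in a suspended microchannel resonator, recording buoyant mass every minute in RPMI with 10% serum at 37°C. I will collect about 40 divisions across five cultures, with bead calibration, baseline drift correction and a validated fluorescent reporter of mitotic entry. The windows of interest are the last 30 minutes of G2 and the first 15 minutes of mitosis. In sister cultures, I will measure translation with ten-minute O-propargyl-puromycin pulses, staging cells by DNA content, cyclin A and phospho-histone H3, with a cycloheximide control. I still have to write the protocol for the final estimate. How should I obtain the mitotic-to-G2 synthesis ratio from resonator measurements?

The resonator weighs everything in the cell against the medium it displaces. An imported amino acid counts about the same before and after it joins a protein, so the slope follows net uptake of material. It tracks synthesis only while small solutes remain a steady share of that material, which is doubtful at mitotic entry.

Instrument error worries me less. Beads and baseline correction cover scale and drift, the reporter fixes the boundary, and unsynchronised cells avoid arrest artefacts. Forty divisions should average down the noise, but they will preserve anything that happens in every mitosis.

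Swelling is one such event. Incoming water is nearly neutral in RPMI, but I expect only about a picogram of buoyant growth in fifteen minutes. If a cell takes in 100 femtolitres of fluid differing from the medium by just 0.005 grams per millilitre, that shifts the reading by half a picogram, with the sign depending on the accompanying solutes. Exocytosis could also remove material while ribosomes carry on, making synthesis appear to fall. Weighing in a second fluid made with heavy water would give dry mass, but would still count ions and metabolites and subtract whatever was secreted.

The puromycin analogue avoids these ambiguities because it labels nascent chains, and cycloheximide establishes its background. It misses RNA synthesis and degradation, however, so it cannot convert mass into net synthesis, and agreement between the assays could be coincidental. Can I instead prevent the swelling while leaving synthesis running? Cells swell by taking up ions, so blocking that uptake should remove the suspect contribution without my having to know its density. The puromycin assay then has a useful job, which is to show whether the block disturbs translation.

I will weigh additional cells in EIPA, an inhibitor of sodium and proton exchange, alongside vehicle controls. The empirical starting recipe is 10 µM, added one to four hours before mitosis and maintained throughout. For each cell, I will divide each window's slope by its mean mass and take the ratio of mitosis to G2. The mean ratio in inhibited cells, with uncertainty across cultures, will be my proxy for net synthesis, although it remains uncorrected for secretion. Its difference from vehicle will estimate the contribution associated with swelling.

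I will accept that estimate only if volume measurements confirm that swelling is suppressed and puromycin labelling in both stages is unchanged by the drug. If translation falls too, the experiment has not separated them.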